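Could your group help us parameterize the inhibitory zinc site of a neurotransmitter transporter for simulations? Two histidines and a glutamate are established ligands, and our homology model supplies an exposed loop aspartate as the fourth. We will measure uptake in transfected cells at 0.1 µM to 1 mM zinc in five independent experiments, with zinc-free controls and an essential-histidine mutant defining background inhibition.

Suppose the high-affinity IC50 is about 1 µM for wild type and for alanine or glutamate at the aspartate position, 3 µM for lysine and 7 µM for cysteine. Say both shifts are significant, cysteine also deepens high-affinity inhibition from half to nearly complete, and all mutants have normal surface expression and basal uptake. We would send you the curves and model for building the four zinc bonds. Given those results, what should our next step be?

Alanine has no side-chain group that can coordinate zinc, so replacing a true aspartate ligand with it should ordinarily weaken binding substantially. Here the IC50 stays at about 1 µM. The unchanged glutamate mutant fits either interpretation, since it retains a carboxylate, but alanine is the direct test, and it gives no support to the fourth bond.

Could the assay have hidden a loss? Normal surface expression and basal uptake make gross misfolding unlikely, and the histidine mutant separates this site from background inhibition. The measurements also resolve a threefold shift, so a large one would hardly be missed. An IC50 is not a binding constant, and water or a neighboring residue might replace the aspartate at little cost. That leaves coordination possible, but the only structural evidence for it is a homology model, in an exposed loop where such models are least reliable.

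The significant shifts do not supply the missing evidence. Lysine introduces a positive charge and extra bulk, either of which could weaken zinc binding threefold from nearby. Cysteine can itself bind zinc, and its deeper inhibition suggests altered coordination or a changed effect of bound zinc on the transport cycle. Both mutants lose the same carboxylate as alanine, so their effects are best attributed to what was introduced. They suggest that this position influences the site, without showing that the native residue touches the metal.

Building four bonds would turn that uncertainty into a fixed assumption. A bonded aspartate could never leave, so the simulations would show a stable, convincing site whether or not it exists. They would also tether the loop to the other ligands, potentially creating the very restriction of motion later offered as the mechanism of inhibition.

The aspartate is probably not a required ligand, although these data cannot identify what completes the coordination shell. Might the model simply have chosen the wrong residue? An alignment error in the loop could put this aspartate where another donor belongs. The alanine mutant would then retain all four real ligands, while lysine and cysteine could act through the loop's conformation, even from some distance. That explanation makes a testable prediction: removing some other side chain should weaken high-affinity inhibition.

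Before parameterizing, I would therefore mutate the other acidic residues, histidines and cysteines in and around the loop to alanine, one at a time. Titrate them from 0.1 µM to 1 mM zinc alongside wild type and the essential-histidine mutant, checking surface expression and basal uptake as before. In parallel, look for an experimental structure with zinc bound, or pursue one, since uptake alone cannot prove contact for a new candidate either.

Check the original aspartate's distance to zinc in that structure too. Work on sites like this has given different laboratories mixed answers, so a silent alanine is grounds for doubt without being a rule for exclusion. The fourth ligand stays unassigned until the mutational and structural evidence support the same choice.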